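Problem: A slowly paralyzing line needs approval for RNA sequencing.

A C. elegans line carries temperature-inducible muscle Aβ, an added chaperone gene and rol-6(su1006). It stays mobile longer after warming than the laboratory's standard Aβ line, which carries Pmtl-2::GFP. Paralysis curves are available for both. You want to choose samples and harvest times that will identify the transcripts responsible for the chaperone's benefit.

Likely complication: The benefit has not yet been shown. Roller strains paralyze later than intestinal GFP strains bearing the same Aβ construct, although their abnormal gait suggests the reverse. Sequencing this pair could produce a convincing gene list for a chaperone that does nothing.

Remedy:

1. Replace the reference before collecting RNA. This matters most. Obtain a line with wild-type Aβ, rol-6(su1006) and the same temperature-sensitive smg-1 background, without the added chaperone. A line carrying only the marker cannot show when Aβ would normally paralyze a Roller.
2. Pilot the schedule. Move synchronized third-stage larvae from 16°C to 25°C, then inspect them at two-hour intervals beginning 12 to 18 hours later. Use the early start for any GFP line.
3. Assay the lines side by side at least three times, with three populations and a total of over 100 worms per genotype.
4. Graph the unparalyzed fraction and find its halfway time, T50. Within each run, calculate T50(chaperone Roller) − T50(reference Roller).
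5. Immunoblot samples taken about 24 hours after the shift. Add the Aβ monomer and oligomer signals over the entire lane and normalize to loading. Reduced expression can also account for a delay.
6. Where feasible, test an independent chaperone and reference pair marked with GFP. A true benefit should appear in both pairs.

Decision: If the delay survives these checks, sequence the matched pair and choose harvest times from their curves. If it disappears, the original curves do not justify a search for protective transcripts.

Caution: Do not salvage the old comparison by subtracting a fixed number of hours. The Roller delay is unexplained and rests on a few integrated strains from one laboratory. You can measure it between your two reference lines, but that value may not transfer to the chaperone line.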